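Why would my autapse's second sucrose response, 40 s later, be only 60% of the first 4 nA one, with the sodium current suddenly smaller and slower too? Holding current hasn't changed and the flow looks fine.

Your series resistance has most likely jumped. The first sucrose puff can itself cause this, probably because the cell shrinks and membrane partly reseals over the pipette tip. That makes the sodium current smaller and slower while leaving holding current unchanged. It also shrinks large synaptic currents: at 4 nA, every extra 5 MΩ costs about 20 mV of driving force.

To check, compare the test pulse transients before each puff. A shorter, broader capacitive transient confirms it. With compensation off, series resistance is roughly the voltage step divided by the peak current, so a 10 mV step giving 1 nA means 10 MΩ.

- If access has worsened and you still have the cell, apply brief, gentle suction to reopen it. Readjust compensation, rest the cell for two to three minutes and record a whole new pair. If it won't reopen, move on.
- If it keeps happening, use pipettes of about 2 to 3 MΩ, break in fully and check for pipette drift or tubing pulling on the holder. Aim for under 10 MΩ with 70 to 80% compensation.
- If the transients really are identical, check that sucrose washes out completely, since lingering hypertonic solution can reduce sodium current and keep the pool depleted. Both should recover with a longer wash.

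Don't count this 60% as a recovery measurement. Some shortfall at 40 s can be real incomplete refilling, but you can't reliably separate that from a change in access. Integrating charge won't rescue the pair either, because lost driving force reduces charge too.

For the next cells, put a test pulse just before and after each puff, and reject pairs where series resistance changes by more than about 20%. If sucrose pushes most cells past that despite these fixes, report the resistance before each puff and use the ratio only to compare groups with similar currents and resistance changes, since it will understate the fraction refilled. If responses are routinely this large, a partial block with kynurenic acid, used in every group, will reduce the voltage error.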